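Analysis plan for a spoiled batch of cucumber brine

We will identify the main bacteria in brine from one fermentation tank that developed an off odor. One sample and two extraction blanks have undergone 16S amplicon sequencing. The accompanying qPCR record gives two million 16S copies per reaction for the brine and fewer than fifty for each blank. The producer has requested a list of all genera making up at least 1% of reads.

Amplicon reads arise from all the templates that enter a PCR, whether they come from the sample or the reagents. Each source contributes roughly in proportion to its copy number. Where sample template is sparse, reagent taxa present at about one copy per reaction can appear prominently in one tube and be missing from the next. A clean blank then offers little assurance about any particular genus.

In this brine, the 1% reporting level corresponds to about twenty thousand copies per reaction. That is hundreds of times the total in either blank, so randomly distributed reagent molecules cannot produce a reportable genus.

We will therefore use the standard workflow. Reads will be quality filtered, cleared of chimeras and assigned to genera. We will inspect the blanks for signs of gross handling error, calculate relative abundances, and list every genus at or above 1%. The existing single amplification is sufficient, and we will not add a threshold based on contaminant abundance. The report will make no claims about rarer genera.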